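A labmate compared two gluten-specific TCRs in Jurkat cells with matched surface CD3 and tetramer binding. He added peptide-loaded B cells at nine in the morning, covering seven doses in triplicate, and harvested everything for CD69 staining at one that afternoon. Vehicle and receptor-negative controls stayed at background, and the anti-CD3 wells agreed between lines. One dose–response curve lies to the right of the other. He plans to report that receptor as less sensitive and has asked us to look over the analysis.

A hasty CD69 comparison can make unequal receptors look alike. This happens when cultures run overnight, allowing the stronger response to level off while the weaker one closes the distance. Here, however, the cells met at nine and were harvested at one. That is a 4-hour stimulation, so overnight catch-up does not apply, and his ordinary reading of the curves stands.

The anti-CD3 wells were harvested on the same schedule, so their agreement argues against one line simply being sluggish. Matched CD3 and tetramer staining also make receptor abundance or ligand binding an unlikely explanation.

He should finish the analysis as planned. After gating on live Jurkat cells, he should choose a CD69 intensity on the rising portion of both curves and interpolate the peptide dose that produces it in each line. Dividing the larger dose by the smaller gives the fold difference in sensitivity. He can show percentage positive alongside intensity and state the incubation time in the legend. There is no reason to redesign the experiment, and the right-shifted receptor can be reported as less sensitive under these conditions.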